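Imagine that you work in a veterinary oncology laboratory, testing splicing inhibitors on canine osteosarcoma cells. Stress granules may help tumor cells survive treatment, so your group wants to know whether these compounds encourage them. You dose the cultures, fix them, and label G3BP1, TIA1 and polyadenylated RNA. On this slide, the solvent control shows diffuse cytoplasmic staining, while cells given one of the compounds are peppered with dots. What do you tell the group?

Tell them to test what the dots are, and then to stress the treated cells and see whether granules can still form. These labels are shared by other assemblies, and a control with no granules cannot reveal a decrease. A compound can make dots while blocking the very response you think it promotes.

Start with identity, keeping arsenite-treated cells beside you for comparison. Canonical granules hold stalled initiation complexes, so take separate line profiles for eIF3b, eIF4B and RPS6. They dissolve when mRNA is trapped in polysomes, so apply cycloheximide, 100 μg/ml for thirty minutes. They depend on eIF2α signaling, so pretreat with ISRIB, 5 μM for three hours, and measure phosphorylated against total eIF2α. The dots made by madrasin carry all three of your original labels yet fail every one of these tests. Read the results as a set, because unusual stress granules can fail some. Dots that fail throughout, or remain untested, are "stress-like granules", and you should not assume that splicing inhibition made them.

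Now for the part I most want you to remember. Split both solvent and drug groups, and give half of each 0.25 mM arsenite for the closing thirty minutes. Only now can you see suppression. With 0.5 μM pladienolide B, expect smaller granules after six hours and hardly any after a day. So sample several times, measuring both positive cells and area, with areas nested within experiments. Back this up with an inhibitor that works differently, an SF3B1 knockdown and a thapsigargin challenge.

Why would assembly fail? Probably because the cytoplasm runs short of mRNA. Look for that by FISH, make sure arsenite still induces eIF2α phosphorylation, and wash the drug out to test recovery. Label with ethynyluridine, since halted transcription suppresses granules as well. Supply mRNA by transfection, both with and without arsenite, as it can induce granules unaided.

Most of this knowledge comes from one human cancer line. In dog cells, you must establish the doses and timing yourselves.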